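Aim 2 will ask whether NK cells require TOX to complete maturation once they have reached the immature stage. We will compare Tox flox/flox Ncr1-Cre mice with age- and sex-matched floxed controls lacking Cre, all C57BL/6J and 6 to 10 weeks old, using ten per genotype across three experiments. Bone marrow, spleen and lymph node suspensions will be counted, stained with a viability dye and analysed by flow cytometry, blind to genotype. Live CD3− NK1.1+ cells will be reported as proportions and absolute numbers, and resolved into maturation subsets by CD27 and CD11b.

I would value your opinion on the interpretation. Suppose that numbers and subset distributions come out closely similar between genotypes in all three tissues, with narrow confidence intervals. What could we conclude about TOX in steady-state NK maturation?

The cells being counted begin as marrow progenitors with intact Tox. They acquire NK1.1 and then NKp46, at which point Ncr1-Cre becomes active, before most acquire CD11b. Earlier requirements for TOX are therefore bypassed, as the aim intends.

The first risk is that the mature cells still had TOX, either because they escaped recombination or because existing protein lingered. Ncr1-Cre generally recombines efficiently, so escapers would have to expand greatly to refill the compartment, and would also have to restore normal subset proportions in all three tissues. That is possible under strong selection, but a bottleneck would more likely leave an excess of immature cells or a shortage of mature ones. Residual protein could cover a brief period after deletion, but is unlikely to last through the days to weeks of subsequent maturation. Measuring deletion in sorted CD11b-positive cells, ideally with intracellular TOX staining across subsets, would document both points.

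After deletion, affected cells could stall, die or redistribute. Stalling would alter the CD27 and CD11b profile, death would tend to lower absolute numbers, and retention would change the balance between marrow and periphery. Altered turnover could conceal a modest defect, but is unlikely to hide an essential requirement.

At preparation and gating, recovery losses should be similar between genotypes. The CD3− NK1.1+ gate also admits ILC1s and early cells that have not yet expressed Cre. These matter most in the CD11b-negative fraction of marrow and nodes, but are too few to mask a loss of mature splenic NK cells.

The result would support the conclusion that, with deletion confirmed, TOX is largely dispensable from the NKp46-positive immature stage onward for steady-state NK numbers and maturation as defined by CD27 and CD11b. The confidence intervals bound any remaining effect. The conclusion would not extend to earlier development, effector function or responses to infection and tumours.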